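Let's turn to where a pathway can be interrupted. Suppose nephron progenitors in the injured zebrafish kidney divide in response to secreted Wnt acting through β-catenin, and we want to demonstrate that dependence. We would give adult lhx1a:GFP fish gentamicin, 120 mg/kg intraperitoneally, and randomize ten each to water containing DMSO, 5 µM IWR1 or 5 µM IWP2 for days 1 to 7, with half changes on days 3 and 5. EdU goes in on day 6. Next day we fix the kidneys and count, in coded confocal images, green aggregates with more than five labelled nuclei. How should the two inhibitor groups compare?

Let's draw the pathway with two cuts. IWP2 inhibits Porcupine, so cells cannot secrete active Wnt. IWR1 inhibits tankyrase, stabilising Axin and promoting β-catenin destruction in the receiving cell. If secreted Wnt drives division through β-catenin, either cut interrupts the same signal.

Could we run short of drug? At 5 µM we have roughly 2 mg per litre, or about a milligram in an assumed half litre for a half-gram fish. Even tenfold accumulation in the animal would remove only about one percent. Decay and adsorption could take more, and half changes only partly replace that, but we start roughly tens to hundreds of times above the concentrations active in cultured cells. We would need heavy losses to abolish inhibition. Timing also suits us: existing Wnt and β-catenin turn over in hours to perhaps a day, whereas aggregates develop over several days, so the block precedes most of their growth.

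Could six days of exposure simply stop division throughout the kidney? To mimic our result, both compounds would have to be broadly cytostatic at this dose. They are chemically distinct, hit different targets and do not attack the replication machinery, so shared toxicity of that size is unlikely. Other Wnt-dependent tissues may slow, but we would not expect a general arrest of repairing tubules and kidney marrow, whose EdU labelling we can see in the same specimens. Systemic treatment cannot prove that Wnt acts directly on progenitors, but it can test the dependence we are asking about.

We should therefore see many green aggregates with more than five EdU-positive nuclei in DMSO fish, and markedly fewer with both IWR1 and IWP2. The two inhibitor groups should look broadly alike, with any remaining aggregates small and poorly labelled. A modest difference between them would more likely reflect exposure or potency than pathway position.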